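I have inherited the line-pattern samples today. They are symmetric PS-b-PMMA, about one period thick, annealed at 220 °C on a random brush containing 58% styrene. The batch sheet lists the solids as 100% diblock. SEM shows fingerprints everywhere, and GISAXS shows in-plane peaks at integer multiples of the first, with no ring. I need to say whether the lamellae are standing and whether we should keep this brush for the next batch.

Does the ordinary brush rule apply? I would doubt it in a film heavily loaded with homopolymer near 1 kg/mol, because those chains probably gather at the substrate and change the favored orientation. Lamellae can then stand even on a 70% styrene brush. These solids are all diblock, however, so the normal window of 55–60% styrene holds. Our brush falls inside it, and both measurements agree. I will report vertical lamellae, keep the brush, and take a routine cross-section to confirm that they reach the bottom.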